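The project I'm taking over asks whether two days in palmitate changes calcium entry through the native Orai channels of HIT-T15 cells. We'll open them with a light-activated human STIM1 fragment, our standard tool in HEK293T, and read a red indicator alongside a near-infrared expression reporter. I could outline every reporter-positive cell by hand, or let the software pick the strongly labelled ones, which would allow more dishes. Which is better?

The software's threshold is also a dose selection, and the thing being dosed depends on a target that the cell supplies in its own quantity. In any such pairing, the cells richest in the added component may have the least favourable proportions. A good label doesn't guarantee a good response.

Automatic picking would give me the cells with most STIM1 fragment, with no assurance of more Orai. If they respond feebly even without palmitate, I'd underestimate entry and have little room to see a reduction. I might report no effect where there is one.

For HIT-T15 the danger is real. Responses to the actuator alone tend to fall with rising expression, which its near-uniform performance in HEK293T would never suggest. Surplus actuator might hinder scarce channels, or activity in darkness might inactivate them, but neither idea has been tested. Co-expressed Orai1 makes brightness largely irrelevant, yet I can't use it when the native channels are my subject.

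So I'll outline every positive cell, including the faintest and those that do nothing. For each treatment, I'll plot the rise over baseline at about 100 seconds against brightness and test the correlation two-sided. Resting calcium gets its own plot, because a high baseline reduces a normalized response. If the response slope is negative, I'll titrate the DNA down, then compare palmitate and control at matched, modest brightness.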